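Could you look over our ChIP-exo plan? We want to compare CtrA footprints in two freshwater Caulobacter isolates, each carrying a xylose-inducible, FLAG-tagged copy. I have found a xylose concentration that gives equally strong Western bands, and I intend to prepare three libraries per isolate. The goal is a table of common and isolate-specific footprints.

Run both isolates at two xylose doses, about fourfold apart, and measure CtrA phosphorylation at each on Phos-tag gels. Equal Western bands can conceal a roughly fivefold difference in phosphorylated fraction, which can hide footprints in either isolate.

Using identical thresholds, call a footprint shared if each isolate passes at either dose. Compare enrichment site by site alongside phosphorylation, keeping promoters separate from other locations. Footprint counts do not measure activity.

Results vary between labs, so check whether your missing footprints respond to induction or to reduced kinase activity.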